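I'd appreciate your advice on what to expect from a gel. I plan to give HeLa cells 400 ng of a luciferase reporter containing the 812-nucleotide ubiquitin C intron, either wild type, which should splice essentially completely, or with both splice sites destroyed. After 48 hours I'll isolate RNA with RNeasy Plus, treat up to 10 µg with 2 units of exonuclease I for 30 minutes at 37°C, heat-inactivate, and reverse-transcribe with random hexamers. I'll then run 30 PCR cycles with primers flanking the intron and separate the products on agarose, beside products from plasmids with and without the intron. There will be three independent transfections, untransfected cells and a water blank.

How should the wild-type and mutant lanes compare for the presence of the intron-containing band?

Expect the intron-containing band in both lanes, even if the wild type splices completely. The wild type should also give the spliced product, 812 bp shorter, which the mutant should lack.

The reason is plasmid carryover. Exonuclease I digests single-stranded DNA and leaves double-stranded plasmid intact. The RNeasy Plus eliminator column reduces DNA, but 400 ng of plasmid is roughly 10¹¹ copies, and even a tiny surviving fraction is readily detected in 30 cycles. Its product is identical to that from unspliced RNA. The long band may be weaker in the wild type, where the short product competes well, but it cannot be taken as evidence of incomplete splicing. Untransfected cells and water contain no plasmid, so both will look reassuringly clean.

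Replace exonuclease I with a thorough DNase I or TURBO DNase digestion, and run every sample without reverse transcriptase as well. Once those controls are blank, the long band should be strong in the mutant and faint or absent in the wild type.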